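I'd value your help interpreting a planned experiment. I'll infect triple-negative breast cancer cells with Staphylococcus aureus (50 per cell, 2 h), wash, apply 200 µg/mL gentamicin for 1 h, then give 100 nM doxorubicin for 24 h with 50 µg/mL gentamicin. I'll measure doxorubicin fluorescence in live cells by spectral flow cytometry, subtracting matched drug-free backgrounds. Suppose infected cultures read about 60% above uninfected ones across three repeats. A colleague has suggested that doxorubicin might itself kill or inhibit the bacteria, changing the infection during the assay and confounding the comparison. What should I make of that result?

Let's follow a bacterium through the experiment. It has two hours to enter a cell, and if it stays outside, it is washed away or exposed to gentamicin. Only after that does doxorubicin arrive, so the drug cannot affect the initial invasion. Doxorubicin can inhibit staphylococci, but this generally takes micromolar concentrations, roughly tens of times our 100 nM or more. The host cell does concentrate it, but mostly bound to nuclear DNA or trapped in acidic compartments, so substantial killing is unlikely. Even if some bacteria died, that would most naturally weaken an infection effect. It would not create fluorescence from nothing.

Now let's follow the drug. Could it simply be collecting in the bacteria? Even a hundred staphylococci hold only roughly 0.3 billion base pairs of DNA, against ten billion or so in the cancer cell. That adds a few percent to the DNA available for binding, well short of 60%. Our matched drug-free backgrounds account for infection-related autofluorescence.

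Finally, the host cell spends 24 hours in drug and is then detached and left waiting in drug-free buffer, where it can pump some out. Much of the doxorubicin is DNA-bound and leaves slowly, so we would need a large, consistent handling difference to produce this gap. Keeping both groups cold and reading them promptly makes that unlikely.

We can take the result as showing that live cells from infected cultures carry about 60% more doxorubicin fluorescence, most likely because they accumulate more drug. The antibacterial explanation is unlikely at this dose, and plating lysates with and without doxorubicin at 24 hours would check it directly. The measurement alone doesn't tell us whether greater uptake, reduced efflux or larger cells account for the increase, or whether the cells become more drug-sensitive.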